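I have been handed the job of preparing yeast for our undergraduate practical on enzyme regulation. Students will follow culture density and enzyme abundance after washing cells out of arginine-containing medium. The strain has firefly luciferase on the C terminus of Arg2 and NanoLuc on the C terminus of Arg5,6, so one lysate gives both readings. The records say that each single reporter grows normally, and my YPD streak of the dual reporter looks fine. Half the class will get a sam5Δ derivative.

What I lack is any sign that the dual reporter grows without arginine. YPD feeds it, and the singles cannot answer for it, because harmless C-terminal tags on these two proteins can combine to give an auxotroph. The class could end up measuring starvation.

I am tempted to argue that Arg5,6 gets cleaved, leaving NanoLuc on the reductase and the kinase free to bind Arg2. But the pair can fail despite that arrangement, so knowing who binds whom settles nothing. The evidence covers only one strain background, and luciferases might differ, so I need plates.

I will wash untagged, single-reporter and dual-reporter cells, set them to OD 0.5, and spot tenfold dilutions on YPD, minimal, and minimal with 1 mM arginine. I need the full set in both genotypes. Removing SAM5 can erase this requirement yet create one when Arg7 and Arg5,6 are tagged, so neither genotype can stand in for the other.

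If only the dual reporter needs arginine, and a second isolate agrees, I will give the students separate single reporters.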